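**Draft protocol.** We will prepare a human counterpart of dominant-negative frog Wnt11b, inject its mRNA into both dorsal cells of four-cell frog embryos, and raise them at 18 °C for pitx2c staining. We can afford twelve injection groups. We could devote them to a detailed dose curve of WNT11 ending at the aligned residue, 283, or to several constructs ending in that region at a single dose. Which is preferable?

**Comments.** The first option treats the molecule's design as finished because it works in a related protein. Yet small sequence differences that are harmless in two complete proteins may matter once part of each is removed. A titration describes the chosen fragment thoroughly without revealing that a much better one lies close by.

In this case the inherited design yields little protein, probably because the fragment is unstable. You would spend all twelve groups characterising a weak reagent, and might take its limits for those of human WNT11 generally.

Take the second option. The most effective cut does not necessarily carry across species, even with the conserved cysteine in place and no foreign tail. Moving it back 12 residues helps human WNT11 and harms frog Wnt11b, which no alignment would tell you.

1. Build stops after 271, 283 and two nearby residues, adding no terminal sequence. Treat 271 as the favourite, though not a proven optimum.
2. Inject equal doses into siblings. Adding full-length WNT11 and the frog inhibitor makes six groups, which you can run in two clutches.
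3. Blot the human proteins for a shared epitope, divide by the loading control, and compare with full length.
4. Classify pitx2c as left, right, bilateral or absent. Bilateral staining suggests overactivation, so keep an abundant construct that shifts embryos towards absent.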